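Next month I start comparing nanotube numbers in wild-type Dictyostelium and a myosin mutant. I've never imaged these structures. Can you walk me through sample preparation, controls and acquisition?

Image live, since fixation breaks nanotubes, and pilot with wild type first.

- Seed log-phase cells on glass at about 50,000 per cm² in low-fluorescence medium and let them settle for 30 minutes. Use the same membrane marker in both strains, ideally with LifeAct.
- Compare the mutant with its parent at matched density, adding a rescue if available. For a negative control, use 50 µM cytochalasin D against matched DMSO. Latrunculins can induce tubes in Dictyostelium, so use 10 µM latrunculin B to check detection, and both drugs together to confirm suppression in your medium. Treat for 20 to 60 minutes without washout. Myosin II nulls need growing on plates, and their cytokinetic bridges can mimic nanotubes.
- At 22 °C, take low-power confocal stacks with a 60x oil objective and 0.4 µm steps, every 20 seconds for ten minutes.

Count blind, scoring only strands joining two cells above the glass. Report tubes per 100 cells, aiming for at least 350 cells per strain on each of three days, since untreated tubes can be rare.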